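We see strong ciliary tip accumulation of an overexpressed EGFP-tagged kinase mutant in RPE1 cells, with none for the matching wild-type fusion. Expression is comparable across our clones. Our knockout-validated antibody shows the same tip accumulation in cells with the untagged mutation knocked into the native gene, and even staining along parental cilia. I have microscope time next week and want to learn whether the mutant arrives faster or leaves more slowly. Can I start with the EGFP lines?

Yes, go ahead. Retagging matters when a mutant's accumulation has been seen only as a fluorescent fusion, since tag and mutation together can create it. Your untagged knock-in already shows the pattern at native expression.

Add a red intraflagellar transport marker and check whether it also piles up. Record kymographs of both fusions, comparing the frequency, speed and brightness of particles entering and leaving the tip. Then photobleach the tip to assess exchange. Greater inward traffic suggests increased delivery, while reduced departures or a large immobile fraction suggest impaired retrieval or retention.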